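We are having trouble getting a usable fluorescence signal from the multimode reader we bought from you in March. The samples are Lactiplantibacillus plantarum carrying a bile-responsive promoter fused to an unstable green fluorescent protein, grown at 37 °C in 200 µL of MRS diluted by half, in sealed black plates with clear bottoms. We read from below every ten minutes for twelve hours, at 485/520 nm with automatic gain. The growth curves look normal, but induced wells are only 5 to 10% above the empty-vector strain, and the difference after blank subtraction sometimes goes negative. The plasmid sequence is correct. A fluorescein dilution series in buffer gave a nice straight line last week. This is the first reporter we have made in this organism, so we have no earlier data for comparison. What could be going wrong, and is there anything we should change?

The likeliest problem is very little fluorescent GFP against a high medium background. Your fluorescein series suggests the reader is fine, and negative values are expected when subtracting two large, similar readings.

1. Acid is probably quenching the GFP, since L. plantarum takes MRS to around pH 4. Buffer with 100 mM MOPS at pH 7 and reduce the glucose to about 0.5%.
2. Even half-strength MRS fluoresces strongly, and bile can add to it. Use defined medium or washed cells, with bile in the empty-vector controls too.
3. Sealed wells lack the oxygen GFP needs to mature. Try a breathable seal, 100 to 150 µL and shaking.
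4. The unstable GFP may be degraded too quickly to accumulate. A stable version would help, and mCherry also tolerates acid better and avoids much of the background.

For a quick test, wash induced, uninduced and empty-vector cells from exponential phase into PBS at pH 7.4. Read them at matched OD and one fixed gain, immediately and after 30 minutes of shaking. An immediate improvement points to pH or background, and a gradual one to oxygen. Either way, washed samples give you a workable assay.

If nothing appears, check bile induction by RT-qPCR before recloning, and build a constitutive positive control alongside the new reporter.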